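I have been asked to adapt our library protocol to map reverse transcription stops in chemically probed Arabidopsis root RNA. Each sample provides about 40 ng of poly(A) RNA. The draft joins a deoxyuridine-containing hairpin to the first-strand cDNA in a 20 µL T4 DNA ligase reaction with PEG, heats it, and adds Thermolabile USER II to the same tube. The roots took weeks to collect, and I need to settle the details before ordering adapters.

Every stop I map depends on a cDNA whose hairpin has been opened, because closed ones barely amplify. Staying in one tube looks economical, but in the spent, heated ligation mix I should expect only around one ligated molecule in ten to be cut. A column costs roughly a tenth of the material and lets most of the rest be cut, giving about eight times more template. Scarce roots are a reason to purify first. Testing adapter alone would mislead me, since it cuts well even in ligation buffer with PEG.

My plan is as follows.

1. I will order the dU in the paired stem, where cleavage is more efficient than in the loop.
2. Once the ligation has cooled, I will make it up to 50 µL with water.
3. I will run it through an RNA Clean & Concentrator column, which keeps short single strands, and elute with 16 µL water.
4. I will add 2 µL of 10× CutSmart and 2 µL of USER II at 1 U/µL, then hold it at 37°C for 15 minutes. I cannot count on more enzyme or time to replace the cleanup.
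5. I will use a second column, instead of a gel, to remove most of the adapter fragments that could form dimers with primers.
6. I will titrate PCR afresh, since the old cycle number may overamplify.

Before touching the roots, I will put a cDNA mimic of known length through the whole procedure, heating included. Equal amounts with and without enzyme go on a denaturing gel, and the intact ligated band gives cleaved fraction = 1 − (treated intensity / untreated intensity).

I will measure column recovery separately with a product-sized oligonucleotide. Usable template is then cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery. I hope to keep about two thirds of the ligated molecules, but that expectation comes from picomole amounts of model material, and trace samples may fare worse. Nobody has pinned down what inhibits the enzyme, so I will not assume that altering one ingredient would make the column unnecessary.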